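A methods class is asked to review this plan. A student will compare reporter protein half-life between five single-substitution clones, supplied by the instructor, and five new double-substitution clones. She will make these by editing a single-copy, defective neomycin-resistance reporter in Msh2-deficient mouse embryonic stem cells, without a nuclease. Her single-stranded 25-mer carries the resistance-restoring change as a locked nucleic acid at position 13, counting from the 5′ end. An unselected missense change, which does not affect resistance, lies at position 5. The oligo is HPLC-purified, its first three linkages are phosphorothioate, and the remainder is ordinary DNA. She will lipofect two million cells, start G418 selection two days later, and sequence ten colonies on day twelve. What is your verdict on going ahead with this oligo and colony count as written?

We need five of ten colonies to carry both changes, and since these sit only eight bases apart, it is tempting to assume they travel together. But G418 selects only for position 13, so we should ask whether position 5 survives the journey.

Truncated synthesis products would lack the 5′ end, but HPLC purification makes them a minor concern. Mismatch repair could remove the edit, but Msh2 deficiency largely disposes of that. Nor will selection discriminate against it, since it leaves resistance intact.

Once inside the cell, the oligo has some protection from 5′ exonucleases. However, three phosphorothioate linkages join only nucleotides 1 through 4. Position 5 lies in ordinary DNA, and an endonuclease could cut beyond the protected end.

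Next, the oligo anneals at a replication fork and has to be joined into the new strand, much like an Okazaki fragment. The 5′ ends of those fragments are routinely displaced and cut off as flaps before ligation. A mismatch with only four paired bases ahead of it could encourage that fraying, and FEN1 could remove the protected end and the missense change together. The central locked base could remain, giving us a perfectly resistant single-substitution colony.

Could we rely on that being rare? Nothing in the design assures it. Even with 50% retention, ten colonies would give 10 × 0.5 = 5 doubles on average, leaving no margin. At an illustrative 20%, we would expect 10 × 0.2 = 2. Transfecting more cells would not improve that fraction.

So we should not go ahead as written. We should have her pilot this oligo, sequence about 48 colonies across both sites, and use the measured retention to size the final screen. We expect mostly single substitutions, and are fairly confident that ten colonies would fall short, though the loss is an inferred risk whose actual rate we cannot specify.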